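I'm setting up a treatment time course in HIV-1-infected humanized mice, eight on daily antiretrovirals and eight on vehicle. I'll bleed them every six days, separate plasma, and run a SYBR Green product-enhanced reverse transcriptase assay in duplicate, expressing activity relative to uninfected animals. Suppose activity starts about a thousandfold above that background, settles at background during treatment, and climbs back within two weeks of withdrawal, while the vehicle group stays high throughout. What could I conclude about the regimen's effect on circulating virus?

You could conclude that the regimen strongly suppresses circulating virus, by roughly a thousandfold or more, and that the suppression is reversible when treatment stops.

The assay measures reverse transcriptase carried in virions, so plasma activity tracks the amount of virus in circulation. Your treated animals go from about three logs above the uninfected background down to that background. The vehicle animals stay high over the same period, which argues against the infection waning by itself or the human target cells simply running out. The rebound then ties the fall to the drugs within the same animals, and shows that the treated mice still had both replication-competent virus and cells able to support it.

I do wonder about the floor of the assay, since a sensitive viral RNA test might detect virus in samples that read as background here. Would that alter the conclusion? It would if you were claiming complete suppression, or ranking two regimens that both reached the floor. But you have already measured a thousandfold range above it. Anything hidden in the background amounts to roughly a thousandth of the starting signal or less, so a more sensitive test could only refine how deep the fall goes. Nor are you at risk of mistaking a negative reading for a cure, because the rebound shows that infection persisted. The assay is sensitive enough for your question.

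I'd plot each mouse's activity on a log scale with the uninfected range marked, and compare the groups using the eight animals in each as the replicates, averaging the duplicate wells. With bleeds every six days, the times to suppression and rebound are resolved to about that interval. I'd describe the result as suppression of plasma reverse transcriptase activity to background, a reduction of about three logs or more, followed by viral rebound within two weeks of withdrawal.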